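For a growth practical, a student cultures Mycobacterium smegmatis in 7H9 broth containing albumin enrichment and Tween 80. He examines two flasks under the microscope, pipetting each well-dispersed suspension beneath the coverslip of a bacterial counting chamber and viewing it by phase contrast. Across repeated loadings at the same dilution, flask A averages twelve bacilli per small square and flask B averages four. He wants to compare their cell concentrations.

Question 1. In which preparations do broth-grown mycobacteria get lost from the glass?

They detach when dried, heat-fixed smears are stained and rinsed. Those preparations need UV-C after heating so that their albumin grips the cells.

Question 2. Could such loss explain flask B?

It could not. He counted cells in liquid inside a chamber, and nothing was rinsed.

Question 3. How should he finish?

He should divide each mean count by the volume above one square in milliliters, then multiply by the dilution factor. Flask A contains about three times as many cells per milliliter, living and dead together.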